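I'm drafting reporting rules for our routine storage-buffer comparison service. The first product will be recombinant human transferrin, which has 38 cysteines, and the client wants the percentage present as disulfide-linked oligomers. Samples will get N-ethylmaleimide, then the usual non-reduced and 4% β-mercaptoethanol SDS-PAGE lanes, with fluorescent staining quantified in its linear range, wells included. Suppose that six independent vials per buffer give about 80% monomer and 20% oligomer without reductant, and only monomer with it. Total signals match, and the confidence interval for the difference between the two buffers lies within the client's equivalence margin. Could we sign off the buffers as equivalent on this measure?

The most damaging possibility is that the oligomers form during sample preparation, making both buffers read 20% whatever the vials contained. Transferrin's 38 cysteines normally form 19 disulfides, and a trace of free thiol could start them exchanging once SDS unfolds the protein. However, N-ethylmaleimide caps those thiols first. Prolonged boiling at alkaline pH can generate new ones, but ordinary preparation of an alkylated sample is unlikely to cross-link a fifth of the protein.

Disappearance on reduction could also mislead, since reduction breaks internal disulfides and might thereby release noncovalent aggregates that depend on residual folding. Those aggregates would have to survive SDS denaturation, though, and transferrin ordinarily runs as a monomer with its internal disulfides intact. Interchain disulfides are much the more plausible explanation for your bands.

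A real difference could be hidden if large aggregates escaped measurement or the monomer band saturated. Counting the wells, staying in the linear range and recovering matching totals leave little room for either. Mercaptoethanol can diffuse into neighboring lanes and erase oligomers, but in such a disulfide-rich protein it would also visibly slow the monomer, so appreciable carryover is unlikely to pass unnoticed.

Finally, you would not be mistaking a noisy, nonsignificant result for equivalence. The vials are independent, and the whole confidence interval lies within the client's margin. The buffers might still differ in iron binding or SDS-labile aggregation, but your claim covers neither.

Yes, you could sign off the buffers as equivalent in percentage of disulfide-linked oligomer, within that margin and under the storage conditions tested. The risk of a false equivalence is small and does not justify an extra control.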